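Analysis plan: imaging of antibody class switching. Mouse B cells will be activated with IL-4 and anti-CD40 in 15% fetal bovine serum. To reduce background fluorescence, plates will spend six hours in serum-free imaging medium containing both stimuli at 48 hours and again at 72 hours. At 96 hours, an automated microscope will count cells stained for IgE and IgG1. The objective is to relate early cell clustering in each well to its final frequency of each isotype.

We will supplement the imaging medium with corticosterone, initially at 100 ng/mL, in both sessions. Otherwise, imaging would withdraw the serum glucocorticoids that promote IgE switching and depress the outcome we intend to explain. Treating all plates alike would merely spread that deficit across them. IgG1 is largely spared and will not serve as evidence that the medium is adequate.

A calibration plate will carry cells from every mouse in continuous serum, unsupplemented imaging medium, and a corticosterone dose series. All wells will receive equal washing and solvent. Before fixation and intracellular staining, cells will receive 0.1% trypsin for one minute and a cold serum quench, so that captured IgE is not scored as switching.

For each mouse, we will divide the IgE percentage points gained through supplementation by the points lost through serum removal. The dose bringing this ratio nearest one will be fixed for the main experiment. Ratios clearly above one will count as overshoot. Clustering will be analyzed at the chosen dose, with continuous-serum isotype frequencies reported alongside.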